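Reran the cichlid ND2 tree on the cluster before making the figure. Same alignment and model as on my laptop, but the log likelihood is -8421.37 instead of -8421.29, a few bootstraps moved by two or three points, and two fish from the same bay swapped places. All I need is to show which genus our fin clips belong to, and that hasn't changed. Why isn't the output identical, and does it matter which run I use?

Nothing is wrong, and you can use either run. Tree searches use random numbers to build starting trees and try rearrangements, so runs with different seeds often finish in slightly different places. Different program versions, processors or thread counts can also change the rounding and where optimisation stops. A gap of 0.08 log likelihood units is negligible.

Bootstraps are random samples too. With 100 replicates, a value near 80 has a standard error of about four points, and with 1,000 it is still a little over one, so your shifts are ordinary. The two fish from the same bay probably have identical or nearly identical ND2 sequences, which leaves the program little or nothing to order them by.

I'd take the laptop run, since its likelihood is fractionally better, unless you've already started the figure from the cluster one. Take the tree and support values from the same run, keep its log with the alignment, and report the program version, model and number of replicates. If you want repeatable output in future, set the seed and use the same version on the same machine with a single thread. The seed you used is normally recorded in the log.

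For the figure, the number that matters is the support for the clade joining your fin clips to the reference sequences of their genus. The usual thresholds are 70 for standard bootstrap and 95 for ultrafast. Show that value, label the references with their accession numbers, and leave off weak values near the tips so that nobody reads meaning into the order of those two fish.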